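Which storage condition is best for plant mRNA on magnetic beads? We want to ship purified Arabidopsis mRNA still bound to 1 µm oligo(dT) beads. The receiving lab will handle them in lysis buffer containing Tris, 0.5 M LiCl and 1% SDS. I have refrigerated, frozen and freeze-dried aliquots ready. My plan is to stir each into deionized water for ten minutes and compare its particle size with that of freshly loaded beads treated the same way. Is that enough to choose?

Change the measuring liquid first, because your fresh control may not stay single in water. RNA-loaded beads can grow into agglomerates of around 3–6 µm there in less than your ten minutes, despite hard stirring. That could mask the differences due to storage. Your lysis buffer should hold dispersed beads at about 1.1 µm, although its salt content would lead you to predict the opposite.

1. Do the whole comparison in the recipient's buffer, with freshly loaded beads as the reference. Plain carboxyl beads won't serve, since they remain single even in water.
2. Calibrate a sonication probe from the heating of water. Power per volume is ρ·cp·ΔT/Δt, where ρ is density and cp is specific heat capacity.
3. Size each stored aliquot before treatment. Expect clumps of a few microns after freezing or a night in the fridge, even in lysis buffer. Longer refrigeration makes them larger, and drying can give tens of microns.
4. Redisperse everything, including the reference. The mild treatment is one minute at about 50 kW/m³ in 0.4 L. For freeze-dried material, use ten seconds at about 1,350 kW/m³ in 15 mL.
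5. Read the size straight away and at five-minute intervals with stirring, taking the most concentrated sample first because it will change fastest. Verify under a microscope.
6. If you also compare magnetic recovery, plan for single beads and keep sizing the feed. Clumps are easier to catch and give less turbidity per gram, so resonicate or model the distribution if it shifts.
7. Assay binding capacity and RNA integrity before choosing. Capacity tolerates mild sonication, but nothing here guarantees that for strong sonication or drying, or that your transcripts stay intact.

These sizes rest on one bead and RNA combination. RNA bridging and protection by SDS are only likely explanations, which you can probe with unloaded beads and SDS-free buffer. Leaf lysate and dilute wash or elution buffers need their own checks.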